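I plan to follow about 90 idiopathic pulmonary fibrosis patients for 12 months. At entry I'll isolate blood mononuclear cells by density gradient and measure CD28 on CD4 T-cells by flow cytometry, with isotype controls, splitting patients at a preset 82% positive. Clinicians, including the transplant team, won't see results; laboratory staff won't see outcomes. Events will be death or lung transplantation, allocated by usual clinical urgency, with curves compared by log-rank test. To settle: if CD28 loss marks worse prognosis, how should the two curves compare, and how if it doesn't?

The log-rank test compares rates of death or transplantation, so the key question is whether anything besides prognosis changes those rates between the CD28 groups.

Transplantation is partly a clinical decision, and selection could separate the curves if one group were more readily offered surgery. The team cannot act on CD28 results it never sees, however, so any such bias must be indirect. Age is the likeliest route, since CD28 loss increases with age while transplant eligibility falls. Eligible patients register an event somewhat before they would have died, whereas ineligible patients register one only at death. This would not cancel exactly, but it would tend to add early events to the younger, CD28-high group, slightly weakening the predicted difference. Creating a false disadvantage for the low group would require substantially more transplants among its members at equal severity, which is unlikely under allocation by urgency. Censoring transplants would be worse, because it would remove the sickest patients just before their likely deaths.

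Age could also raise mortality in the low group directly. A difference of a few years is unlikely to produce a large separation within 12 months, and it would bear on whether CD28 adds independent information, rather than whether it marks prognosis. Reporting age, baseline lung function and the two event types by group will make this interpretable.

The design therefore supports the straightforward reading. If CD28 loss marks worse prognosis, the curve for patients below 82% should fall faster and show lower transplant-free survival at 12 months, with a hazard ratio above one. If it does not, the curves should roughly overlap, differing only by chance. With about 90 patients, a large difference should be detectable, but a nonsignificant result would not exclude a modest one.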